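A neuroscientist sorting neural responses into clusters would naturally assume that the best-scoring match reveals how many task variables the neurons encode. It tends to reveal too few. Related variables probably blur into shared clusters, and the score also penalises additional ones.

Someone sizing purified gene delivery vectors by light scattering can be similarly misled. The particles cling together, probably through surface sugars, and register as bodies several times too large. The mechanisms differ, but both measurements let a group stand for an individual.

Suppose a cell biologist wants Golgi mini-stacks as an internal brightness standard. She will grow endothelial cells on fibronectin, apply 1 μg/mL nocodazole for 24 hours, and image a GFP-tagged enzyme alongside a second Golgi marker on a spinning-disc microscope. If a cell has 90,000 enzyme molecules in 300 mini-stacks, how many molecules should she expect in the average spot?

Answering 300 assumes that every unit shows up separately, and wherever units merge, the tally drops while each entry grows. Her spots correspond to the neural clusters or vector clumps, and her stacks to their members. Her standard could be brighter than she believes, making everything calibrated against it read low.

About half the Golgi objects in such cells can remain dimers, giving roughly 200 spots of 450 molecules. Not every laboratory finds this, so she should check by electron microscopy, measuring single stacks as well.

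Serum can disperse vector clumps, but she cannot assume that more nocodazole will separate stacks. She should instead deconvolve the second marker and allow one stack per 0.6 μm of length, rounding to a whole number of at least one. Her standard is then total enzyme signal divided by total stacks.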